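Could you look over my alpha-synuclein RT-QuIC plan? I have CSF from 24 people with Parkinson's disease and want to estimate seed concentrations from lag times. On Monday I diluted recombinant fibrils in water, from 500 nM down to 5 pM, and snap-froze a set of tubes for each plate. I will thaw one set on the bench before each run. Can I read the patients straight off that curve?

Those tubes could make your patients read too low. Fibrils frozen after dilution in water can seed markedly sooner after one thaw, and sooner still after five. The weakest standards shift most, so subtracting a constant will not help. Fibrils in CSF show no obvious change, although the evidence is limited, so compare fresh and thawed series yourself.

Prepare standards in seed-negative CSF from single-use concentrated stock. Because CSF speeds seeding in some assays and inhibits it in others, spike one dose into several donors' negative CSF alongside water. Report quantities across patients as approximate.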